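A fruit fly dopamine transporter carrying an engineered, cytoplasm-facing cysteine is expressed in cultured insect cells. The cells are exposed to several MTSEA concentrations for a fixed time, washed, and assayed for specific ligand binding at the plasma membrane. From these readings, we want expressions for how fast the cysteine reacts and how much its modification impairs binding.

Raise digitonin stepwise, repeating the MTSEA curve each time, and use the lowest dose that maximizes inhibition while membrane binding survives. The kinetics show why this comes first.

Let C be the applied concentration and aC the effective concentration inside, treating access, a, as constant for simplicity. With reagent in excess, unmodified cysteine decays exponentially, so the fraction modified after time t is 1 − exp(−kaCt). If modification removes a fraction E of binding, inhibition relative to reagent-free cells at the same detergent dose is

I = E × [1 − exp(−kaCt)].

Partial inhibition can therefore come from small E or small a. Despite MTSEA's reputed permeability, a can be near zero in intact cells, making even millimolar doses insufficient. Fitting one curve yields only the product ka, and replication cannot separate the two.

Once extra detergent changes nothing, we take a to be about one. The plateau with increasing reagent then gives E. Halfway to that plateau, exp(−kCt) = 1/2, so k = ln(2)/(t × IC50), using seconds and molar units. Access depends on the membrane, so determine the dose in the insect cells themselves.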